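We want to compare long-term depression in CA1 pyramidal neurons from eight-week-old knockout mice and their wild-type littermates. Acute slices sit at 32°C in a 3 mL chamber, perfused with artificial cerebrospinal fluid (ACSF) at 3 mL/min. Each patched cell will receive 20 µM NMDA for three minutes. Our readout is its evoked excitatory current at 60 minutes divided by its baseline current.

A cell contributes a ratio only if it recovers from induction. After ordinary washout, some neurons of this age stay depolarized for good, so a genotype difference could partly reflect which cells remain.

Recovery probably depends on how soon receptor current stops. The bath time constant is τ = volume/flow, here one minute. NMDA falls as exp(−t/τ), taking three minutes to drop by 95%, while depolarized cells have little magnesium block to protect them. An incoming antagonist rises as 1 − exp(−t/τ), so a 100 µM supply reaches about 40 µM within thirty seconds. Blocking can thus end the stimulus well before dilution would.

We should therefore deliver 100 µM APV for five minutes, timed to enter as NMDA delivery stops, and then restore ACSF. This preserves depression, although earlier arrival may prevent it. The ACSF should include 1.3 mM Mg²⁺ and 1 mM ascorbate for their reported benefit to cell health.

These settings are workable but have not been optimized. For each genotype, we should run APV-only controls and report how many neurons never repolarize.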